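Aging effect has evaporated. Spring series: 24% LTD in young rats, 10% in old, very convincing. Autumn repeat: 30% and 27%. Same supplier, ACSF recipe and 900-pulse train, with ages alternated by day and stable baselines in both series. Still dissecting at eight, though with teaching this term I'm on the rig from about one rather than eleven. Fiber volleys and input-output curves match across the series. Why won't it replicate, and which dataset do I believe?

My best bet is slice age. You still dissect at eight, so the slices now wait about five hours before recording instead of three. LTD induced at 1 Hz can take hours after slicing to develop fully, and longer in old tissue, even when baselines and input-output curves look normal. Old slices can therefore lag at three to five hours and largely catch up by five to seven, which fits most of your shift being in the old group. Alternating ages by day wouldn't protect against that.

Both datasets may therefore be right for their conditions, with autumn better reflecting capacity for LTD. Which reflects the living brain is unknown, so I wouldn't yet claim or dismiss an aging deficit, or pool them. I'd work through it in this order:

1. Plot LTD against time from dissection to induction for each age and series, using your file timestamps. If late spring slices from old rats resemble the autumn ones, you have a strong lead.

2. Reanalyze with the animal as the unit and test the age-by-series interaction. Many slices from a few rats can make a chance difference look very convincing.

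3. Compare the cohorts' exact ages, weights, housing and time since delivery. Old rats vary widely, and stress facilitates LTD, so ask about new handlers or building work this term. If conditions differed, repeat with matched housing and acclimatization.

4. Check the actual bath and holding temperatures, and make fresh calcium and magnesium stocks. Age differences in LTD are sensitive to the ratio of those ions, even if the written recipe hasn't changed.

The deciding experiment is to induce LTD in slices from each rat at both three to five and five to seven hours, on days without teaching. Keep the eight o'clock dissection, interleave ages, analyze blind and test the age-by-time interaction. Six to eight rats per age is a reasonable start, adjusted for your observed variance.

If the deficit appears only early, report both windows separately and fix the interval in future. Timing may differ in your preparation, so check that both ages have plateaued before comparing capacity. If it appears at neither time, favor the autumn result and treat spring as cohort-specific or a sampling effect.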